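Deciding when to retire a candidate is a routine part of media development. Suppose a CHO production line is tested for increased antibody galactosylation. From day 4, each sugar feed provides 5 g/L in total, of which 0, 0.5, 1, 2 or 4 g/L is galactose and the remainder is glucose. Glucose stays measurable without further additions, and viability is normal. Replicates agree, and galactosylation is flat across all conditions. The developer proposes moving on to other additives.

A negative result for a sugar precursor deserves a second look when the sugar was supplied as occasional boluses over an undiminished glucose feed. Galactose can seem inert under those conditions and still work once it replaces a substantial part of that feed. Experience differs among laboratories, and the roles of ratio, dose and timing are unresolved, so a bolus null should be checked by replacement in the line concerned.

Here the recipe shows that galactose already supplied 10 to 80% of the sugar mass at every feed from day 4. No extra glucose diluted those proportions, and the cells were not starved. The candidate has had a fair test, and the ordinary reading stands.

Calculate each condition's difference from the glucose-only control, with a confidence interval. If the intervals exclude the smallest increase that would be useful, record galactose as ineffective for this line and process over the tested range. The developer can then turn to other additives, such as manganese, as proposed.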